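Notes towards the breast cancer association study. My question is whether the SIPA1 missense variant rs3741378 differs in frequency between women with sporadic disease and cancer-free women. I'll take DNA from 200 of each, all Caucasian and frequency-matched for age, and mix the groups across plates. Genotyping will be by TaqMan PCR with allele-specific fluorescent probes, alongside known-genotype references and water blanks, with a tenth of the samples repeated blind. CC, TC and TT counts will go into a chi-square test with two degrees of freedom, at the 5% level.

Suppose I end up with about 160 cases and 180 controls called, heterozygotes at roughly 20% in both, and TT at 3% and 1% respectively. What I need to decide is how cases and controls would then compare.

Your figures translate to about 123 CC, 32 TC and 5 TT among cases, against 142, 36 and 2 among controls, so almost the whole difference rests on seven women.

I'd first consider the missing calls, 20% of cases against 10% of controls. Mixing plates evens out run effects, but not anything arriving with the DNA, such as degradation or carried-over heparin, haem or ethanol. These generally suppress both alleles of the same short amplicon, costing you samples without favouring a genotype. To reach significance through TT, roughly six of the 40 uncalled cases would have to be TT, with none among the uncalled controls, when you'd expect about one. That needs strongly genotype-dependent failure, which is unlikely if your TT references call cleanly, though the cluster plots and a rerun of the failures are worth the effort. Poor template could also turn heterozygotes into apparent homozygotes, but your heterozygote rates match and are close to Hardy-Weinberg expectations, so there is little sign of that.

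The other concern is that the expected TT counts are only about three or four per group, making the chi-square approximation rough. That would matter near the threshold, but your statistic is about 1.7 against a critical value of 5.99. An exact test is better to report and will give the same verdict.

You would find no significant difference in genotype distribution between cases and controls, with p around 0.4 on two degrees of freedom. T allele frequencies would be about 13% and 11%, giving an allelic odds ratio near 1.2 with a rough 95% interval of 0.8 to 1.9. The apparent tripling of TT is well within chance. Report it, with both call rates, as no evidence of association in this sample, which is too small to exclude a modest effect or one confined to TT women.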